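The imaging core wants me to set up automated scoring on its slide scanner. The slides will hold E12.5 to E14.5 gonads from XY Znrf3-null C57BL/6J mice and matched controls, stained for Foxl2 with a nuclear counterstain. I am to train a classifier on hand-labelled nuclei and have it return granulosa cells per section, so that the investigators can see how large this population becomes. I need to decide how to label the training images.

If I label every Foxl2-positive nucleus as granulosa, the classifier will repeat my assumption on every slide. These mutants have a greatly enlarged population of supporting-like cells with increased Foxl2, so it could agree with me perfectly and still overcount.

Before training, I need Foxl2/Pax8/Sox9 RNAscope on a few mutant and control gonads. I will check that weak Pax8 stands above the negative-control background, then count how many of the cells I would have labelled granulosa carry it. A cutoff that catches only bright Pax8 is tempting because it is easy to automate, but the most granulosa-like of these cells are the dimmest, and it would let them through.

I should not program the software to delete Pax8-low cells either, as they might be immature granulosa cells. My output columns will be described as marker-defined.

If the Pax8 carriers are too few to change the investigators' conclusion, I will train on Foxl2 alone. If there are enough, I will ask to try co-staining all the samples and train two classes, Foxl2-positive with Pax8 and Foxl2-positive without it.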